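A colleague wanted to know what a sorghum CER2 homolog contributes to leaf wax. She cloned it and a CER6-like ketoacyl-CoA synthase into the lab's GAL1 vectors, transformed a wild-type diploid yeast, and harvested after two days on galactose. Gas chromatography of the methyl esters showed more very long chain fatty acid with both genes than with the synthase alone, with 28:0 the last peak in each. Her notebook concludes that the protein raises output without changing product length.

The increase in amount stands, but the conclusion about length is premature. The way a pair is expressed can decide whether extension appears at all. Maize pairs can stop at yeast's own 28-carbon limit after galactose induction, yet reach 30:0 when expressed constitutively for longer. Whether sorghum does likewise is uncertain, so she should check.

She should move both genes behind the GPD (TDH3) promoter on high-copy plasmids, keep her diploid, and grow it in selective glucose medium for 72 hours at 30°C. Promoter, sugar and time should change together, because it is unknown which matters. Empty vectors and each gene alone belong in the same run, with standards showing that traces of 30:0 and longer acids are detectable.

She should then score length separately from amount. A longer product found only with the pair supports extension, and should be confirmed in a second diploid. Until then, her notebook should say that no extension was detected in this host with GAL1 on galactose at 48 hours, conditions that may conceal it.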